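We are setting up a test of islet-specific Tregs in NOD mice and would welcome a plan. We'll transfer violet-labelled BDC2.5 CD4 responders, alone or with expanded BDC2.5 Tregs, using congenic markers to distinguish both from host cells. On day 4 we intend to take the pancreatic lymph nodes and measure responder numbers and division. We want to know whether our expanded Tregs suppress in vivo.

What stands out is that your whole verdict rests on the draining node on one day. In mouse coronavirus encephalitis, Tregs sharing the responders' epitope can raise node counts and dye dilution while lowering counts in spleen and brain, making suppression look like enhancement. This is not established in autoimmunity, so I would add the spleen now and let the result decide whether you need more days.

First, keep day 4 and take pancreatic nodes and spleen from every mouse in both groups. Process the organs separately and note what fraction of each you stain.

Second, add counting beads and gate live CD4 responders by congenic marker. Exclude the transferred Tregs, which would inflate the count and, being unlabelled, resemble cells that had divided many times.

Third, calculate responders per organ. Multiply responder events by beads added, divide by beads acquired, then divide by the fraction stained. Frequencies will not do, because the size of the node can change.

Fourth, compare dye profiles between groups at each site. The dye resolves about nine divisions at most, so pool the dimmest cells. Leave out the expansion index if either undivided or divided cells are scarce.

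Fifth, put the two organs side by side. A surplus in the node with a shortfall in the spleen would suggest that responders are being held in the node. Should you need to tell division from exit, the first thing to try is repeating both groups under the egress blocker FTY720.

Finally, make the call. If Treg recipients have fewer, less-divided responders in both organs, conclude that your cells suppress on day 4. If the organs disagree, or there is no decrease, run days 5 and 6, counting responders in the pancreas as well, and judge the Tregs from the whole series.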